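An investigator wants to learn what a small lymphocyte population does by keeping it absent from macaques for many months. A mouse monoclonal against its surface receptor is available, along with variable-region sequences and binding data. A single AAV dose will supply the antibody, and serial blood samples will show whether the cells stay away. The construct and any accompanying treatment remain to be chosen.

Test the plain chimera before adding grafting or immunosuppressants: join the original variable domains to rhesus IgG1-LS and deliver it intramuscularly in AAV9 carrying three miR-142 target sites.

Depletion lasts while antibody stays above an effective level, possibly just a few µg/mL. Muscle can supply tens of µg/mL, so a modest anti-drug response can leave depletion intact. Overwhelming responses are familiar from HIV antibodies, but these are unusually mutated, so their failure rate does not establish yours. Because the evidence is narrow, verify that antibody persists and cells remain absent in your pilot.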